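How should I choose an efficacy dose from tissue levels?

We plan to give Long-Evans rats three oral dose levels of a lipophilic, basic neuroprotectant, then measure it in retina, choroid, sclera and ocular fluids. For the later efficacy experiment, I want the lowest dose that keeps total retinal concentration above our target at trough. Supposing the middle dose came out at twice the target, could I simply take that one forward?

Only if the retina is clean. Lipophilic bases often bind melanin, and the retinal pigment epithelium (RPE) and choroid lie directly against your sample. If they contain 100 times the retinal concentration, 1% carryover would account for your entire twofold margin. Brief formalin fixation gives nearly pigment-free retina, whereas handling experience suggests that fresh or frozen eyes separate less well. Collect the tissues this way.

1. After euthanasia, with the eye still in place, withdraw about 10 µL of aqueous using a 30G syringe. Make a 20G puncture 2 mm behind the limbus and take about 6 µL of vitreous by glass capillary.
2. Enucleate, and leave the eye in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes.
3. Take off the anterior tissues, clear the remaining vitreous and lift out the retina. Pluck away pigment and throw out heavily contaminated portions.
4. Strip the RPE-choroid off the sclera. The sclera will keep some pigment and read high for a melanin binder.
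5. Select your extraction solvent by incubating 1 µM compound with 1 mg/mL Sepia melanin for two hours, then comparing recovery from the pellet.

Fixation can push results downward. Posterior dexamethasone reads about half as high in albino rats and about 30% lower in pigmented ones. To size this for your compound and strain, dose about three rats, fix one eye of each and dissect its partner fresh. Leave retina, RPE-choroid and sclera together on both sides, compare weights and drug amounts, and assay the leftover formalin. Report any bias. This won't establish recovery from retina alone, so your retinal troughs remain approximate.

Then choose from the fixed retinas. If the middle dose clears the target comfortably, take it forward. If it is borderline or below, move up to a tolerated dose that does clear it.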